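What is in the part you throw away? When a detergent-free worm homogenate is cleared, even a gentle spin takes down membrane-bound proteins. A blot of the liquid then understates them, and can make relocation in a mutant look like depletion.

When bacterial surfactants are extracted with too much or too little acid, a layer forms between water and solvent and probably traps product. Weighing the extract understates production. Either way, absence from the collected portion is mistaken for absence from the sample.

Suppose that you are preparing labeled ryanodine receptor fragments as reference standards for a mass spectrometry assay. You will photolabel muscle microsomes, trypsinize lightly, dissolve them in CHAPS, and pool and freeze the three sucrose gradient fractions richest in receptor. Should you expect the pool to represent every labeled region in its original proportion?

The pool, like the cleared lysate or the extract, contains only what partitions into it. Expect it to favor firmly attached regions. Cut receptor can run at its usual position while a large, heavily labeled fragment lingers near the top, probably because detergent loosens it. Only one such fragment is known, but your standards could lack a major labeled region. Before pooling:

1. Run matched gradients of undigested material and of digests labeled with and without excess competitor.
2. Examine all fractions and the pellet on gels for label and protein.
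3. Identify competable bands by mass spectrometry, separating receptor pieces from labeled contaminants such as the calcium pump.
4. Compare the peak with a directly loaded digest of labeled, purified receptor.
5. Recover any missing fragment from where it sediments, and calculate proportions from loading-corrected sums over the whole gradient.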